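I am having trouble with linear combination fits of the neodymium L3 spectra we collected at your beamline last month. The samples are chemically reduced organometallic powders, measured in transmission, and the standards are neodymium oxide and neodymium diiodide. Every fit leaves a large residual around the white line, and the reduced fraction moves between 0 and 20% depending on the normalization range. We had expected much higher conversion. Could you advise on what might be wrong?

The likeliest problem is that your standards do not represent your compounds, so the conversion could be much higher than the fits suggest. Neodymium diiodide is 4f4, with a white line roughly 7 eV below that of Nd(III). In many organometallics, notably tris-cyclopentadienyl complexes, Nd(II) is instead 4f3 5d1 and shifts by only about 1 eV or less, so your fit would count it as trivalent. The oxide also has a different white line height and shape from a molecular complex, which would explain the residual. I would not report the 0 to 20% figure.

The quickest test is to overlay the product and its own trivalent precursor, aligned on the reference foil, and compare derivatives. A small, reproducible shift of the whole edge supports the 5d configuration. A shoulder 7 eV lower indicates some 4f4 material, which you can estimate using the precursor and diiodide, provided the diiodide shows no substantial trivalent peak itself.

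The next possibility is oxidation during handling or measurement. Compare first and last scans, and check any recovered powder's visible spectrum against fresh material. Changes between scans call for cooling and lower flux, while bleaching in unexposed powder calls for better sealing and cold transport.

Thickness and pinholes can also flatten the white line. Aim for an edge step of about 0.3 to 1 and total absorption below about 2.5, grinding finely with dry boron nitride. Check the standards too, particularly the strongly absorbing iodide.

For refitting, normalize everything identically, starting with 150 to 30 eV below the edge and 50 to 250 eV above. Fit from 20 eV below to 30 eV above, with energy shifts fixed after calibration, since floating them can hide the effect you want.

If the shift proves small, measure conversion by quantitative optical spectroscopy, supported by magnetometry. For your next visit, bring the precursor and a deliberately air-exposed portion of product, mounted identically.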